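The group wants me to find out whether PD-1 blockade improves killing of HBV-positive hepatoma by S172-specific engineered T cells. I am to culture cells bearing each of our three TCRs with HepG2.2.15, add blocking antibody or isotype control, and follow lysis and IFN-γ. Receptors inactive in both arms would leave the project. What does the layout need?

Some S172 TCRs do not respond to HepG2.2.15 even though it makes envelope, and that group includes a receptor that recognizes other HLA-A2 targets. Two flat arms would therefore condemn neither my TCR nor the antibody. I should establish recognition first, trying different backgrounds and antigen levels: HLA-A2 HeLa transfected with S, plus a HepG2 line producing more envelope, each paired with antigen-free cells. I will keep every specific responder and test blockade on a hepatoma target that it demonstrably recognizes.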